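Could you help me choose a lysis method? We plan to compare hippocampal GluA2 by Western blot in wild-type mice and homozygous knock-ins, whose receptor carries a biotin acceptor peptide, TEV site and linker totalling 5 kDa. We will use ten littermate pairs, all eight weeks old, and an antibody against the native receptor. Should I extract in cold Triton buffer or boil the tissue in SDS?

Age and background are the usual worries, but your littermate pairs take care of those. I would think more about the fact that your groups contain different versions of the molecule being measured. Signal stands for amount only if both versions are detected equally well, and otherwise a difference in detection passes for biology.

GluA2 with this small tag runs as a smeared doublet and reads low even when its abundance is normal. Nobody knows why. You could get a significant deficit and wrongly blame the allele for poor expression.

The fair comparison is made with the tag cut off, so choose Triton, because SDS and boiling are incompatible with active TEV protease. Omit cysteine-alkylating inhibitors too. Divide every lysate, wild type included, into protease and mock aliquots. Start with one part TEV to fifty parts protein by mass, at pH 8 with 1 mM DTT, for an hour at 30°C, and increase the digestion until no tag remains on the receptor. Only then denature, run all four conditions together, and take abundance from the cleaved knock-in to wild-type ratio.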